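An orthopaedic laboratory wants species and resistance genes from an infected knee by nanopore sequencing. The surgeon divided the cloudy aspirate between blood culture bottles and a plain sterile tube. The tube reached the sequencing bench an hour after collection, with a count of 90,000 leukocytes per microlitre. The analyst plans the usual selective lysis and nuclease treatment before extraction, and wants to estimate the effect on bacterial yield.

Sequenced bases roughly follow DNA mass. If host cells contribute H and microbes contribute M, the host fraction is h = H/(H+M). Throughput T yields T(1−h) microbial bases, so perfect depletion multiplies yield by 1/(1−h).

In flagged blood cultures, growth raises M until this factor is only about 1.6, which hardly justifies risking pore-damaging impurities. This tube was never incubated, however, and each leukocyte holds about a thousand times a bacterium's DNA. Taking h = 0.99 as an illustration, the ceiling is 100-fold. The analyst should deplete and extract as planned.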